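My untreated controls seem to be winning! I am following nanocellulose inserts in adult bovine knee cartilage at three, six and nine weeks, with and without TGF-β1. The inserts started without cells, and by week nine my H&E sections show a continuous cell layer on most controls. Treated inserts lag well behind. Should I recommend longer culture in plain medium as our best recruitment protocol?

Hold off, because those conditions may just wear the cartilage down most. As its outermost layer peels away, chondrocytes seem to spill onto the insert, and TGF-β1 may slow that loss.

Revisit every slide with its label hidden. Beside the insert count, enter a surface grade between 0 (undamaged) and 3 (fully lost). Plot both by week and treatment, using one point per explant. If they climb together while treated cartilage stays smooth, suspect release in controls and protection by TGF-β1.

Other groups' experience is mixed, so confirm the pattern in tissue from several animals.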